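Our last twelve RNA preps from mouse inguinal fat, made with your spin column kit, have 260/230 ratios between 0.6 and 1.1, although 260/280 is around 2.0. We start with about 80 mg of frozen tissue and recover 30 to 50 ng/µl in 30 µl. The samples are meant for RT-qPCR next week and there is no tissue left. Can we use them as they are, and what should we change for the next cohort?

Yes, they are very likely fine for RT-qPCR. The usual cause is a trace of guanidine thiocyanate from the lysis buffer, which pulls down 260/230 in dilute RNA but rarely inhibits the reaction.

To check, reverse transcribe your worst sample neat and diluted fourfold. The Cq values should differ by about two cycles. If the gap is clearly smaller, use less RNA for all samples. Repurify only if that fails, since you will lose material. Include a no-RT control.

For the next cohort, spin the lysate and avoid the fat layer, add an extra ethanol-based wash, and dry spin for two minutes in a fresh collection tube. For better yield, lyse in a phenol-guanidine reagent and extract with chloroform before the column, then pass the eluate through twice.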